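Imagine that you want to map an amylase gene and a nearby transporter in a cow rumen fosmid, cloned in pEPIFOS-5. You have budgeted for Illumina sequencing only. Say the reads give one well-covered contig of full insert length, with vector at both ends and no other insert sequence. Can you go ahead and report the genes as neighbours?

You can. Remember when we have to stop: a fosmid gives two contigs that refuse to join. Those can be separate inserts on one circle, divided by two whole vector copies, even at a normal combined length. There we need long reads, assembled with the vector, before claiming linkage.

Now look at what we have here. One contig runs from vector to vector and accounts for all the insert sequence. There is no second piece to mislink. So trim the vector, annotate as usual, and report the gene order from your short reads.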